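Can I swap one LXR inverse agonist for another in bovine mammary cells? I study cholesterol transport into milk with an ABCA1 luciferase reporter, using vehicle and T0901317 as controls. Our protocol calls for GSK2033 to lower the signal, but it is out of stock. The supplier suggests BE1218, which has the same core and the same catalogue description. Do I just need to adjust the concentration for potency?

Your only grounds for the swap are a shared core and label, and neither establishes direction. BE1218 partially activates an astrocytoma ABCA1 reporter, whereas GSK2033 and SR9238 suppress it. That evidence is limited, conflicts with earlier reports and may not hold in cattle. Titrate BE1218 in your mammary cells and usual medium, then compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Substitute it only if the value is clearly negative at your working dose in healthy cells. SRC1 coactivator recruitment to LXRβ would support an activator assignment, but let the cellular response decide.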